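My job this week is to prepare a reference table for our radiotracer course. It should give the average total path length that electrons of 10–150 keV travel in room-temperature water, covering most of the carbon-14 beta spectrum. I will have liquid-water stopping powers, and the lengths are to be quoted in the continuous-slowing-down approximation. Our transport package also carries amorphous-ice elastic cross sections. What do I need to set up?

I should integrate the reciprocal stopping power as usual and leave the package's elastic tables alone.

Those tables would matter if I were tracking slow electrons to find how far from their origin they thermalize. In liquid water, ice elastic values with isotropic scattering give distances longer than radiolysis implies, and constant scaling leaves low and high energies poorly fitted. For that job I would start with liquid-derived paths and matching angles, then benchmark both sets in our code, since results vary between labs.

This table asks for length along the path. Elastic deflection bends that path, but it appears nowhere in the formula:

R(E₀) = ∫ dE/S(E).

Here S is the total linear stopping power, and the integral runs from the bottom of the stopping-power table to the starting energy E₀. I will state that lower limit and how I treat the small remaining range, and the caption will explain that path length differs from penetration depth. Swapping elastic data could not alter any entry, so I will calculate the table directly from the stopping powers.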